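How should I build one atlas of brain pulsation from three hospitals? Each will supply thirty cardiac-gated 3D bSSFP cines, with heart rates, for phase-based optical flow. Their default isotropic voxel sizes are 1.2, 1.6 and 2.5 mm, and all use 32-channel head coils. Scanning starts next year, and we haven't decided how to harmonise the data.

Best answer: You would be merging images of unequal coarseness through an algorithm that reads intensity change as movement. When acquisition mixes two substances in one element, their flickering may be counted as displacement, and later resizing cannot unmix them.

Here the 2.5 mm hospital blends the most brain with cerebrospinal fluid. Its values could pull the atlas upwards and suggest population differences that don't exist.

Harmonise at the scanner. Beyond about 1.8 mm, this analysis can inflate brain displacement, probably through partial volume, and equalising matrix size and physical smoothing doesn't cure it. Have all three hospitals acquire at 1.6 mm, then use a common padded matrix and fixed filters. If the third cannot change, scan the same volunteer there and at the finer resolutions, with repeats, and leave its data out unless the differences lie within scan-rescan variability.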